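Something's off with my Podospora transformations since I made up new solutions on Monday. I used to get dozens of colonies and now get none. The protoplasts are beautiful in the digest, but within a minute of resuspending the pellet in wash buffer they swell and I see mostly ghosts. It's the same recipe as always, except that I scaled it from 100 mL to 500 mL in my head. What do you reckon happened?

Your wash buffer almost certainly has too little osmotic stabiliser. Swelling and bursting within a minute is what protoplasts do in a hypotonic solution, and their good condition in the digest puts the fault after that step. My guess is that you kept the 100 mL quantity of sorbitol or sucrose while making the volume up to 500 mL, leaving it at one fifth strength.

Remake it with the arithmetic written down. For 500 mL, 0.6 M sucrose takes 102.7 g, 0.8 M sorbitol takes 72.9 g, and 1 M sorbitol takes 91.1 g. Use whichever your usual recipe specifies, dissolve it in about 350 mL and then bring it to volume. Recalculate the calcium and buffer too, and don't try to rescue the old bottle, since you can't be sure what went into it.

For a quick check before discarding it, weigh 10 mL against the same volume of water. Those solutions should be roughly 0.5 to 0.8 g heavier than water, whereas a fifth-strength batch will be only about 0.1 to 0.2 g heavier. A refractometer will show the same thing, especially if you have some old buffer to compare.

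Anything else you made on Monday is suspect as well, particularly the transformation buffer, PEG solution and regeneration medium. Weak regeneration medium would burst the protoplasts out of sight and give you another set of empty plates, so remake anything you scaled the same way.

Before committing DNA, spin down three small portions of a digest and resuspend them in Monday's wash, the new wash and the digest buffer without enzyme. Look at them after five minutes. If only Monday's wash produces ghosts, you have your answer and can carry on with the rest of that preparation. If both washes do, check the written recipe and the reagent bottle, and wash in the digest buffer meanwhile. Should all three burst, spin more gently and resuspend with a cut tip, although rough handling alone wouldn't explain the swelling.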